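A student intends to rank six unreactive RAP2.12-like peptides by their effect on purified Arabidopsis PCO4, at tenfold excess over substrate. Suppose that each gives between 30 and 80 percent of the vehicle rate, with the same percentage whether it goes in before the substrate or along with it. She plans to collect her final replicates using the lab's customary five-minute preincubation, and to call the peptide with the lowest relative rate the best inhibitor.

**1. When does preincubation mislead in work on this enzyme?**

PCO4 held with unreactive RAP2.12 mimics can run several times faster than enzyme held without them, while showing little or no enhancement when mimic and substrate come together. A screen that used preincubation alone would call such peptides strong activators without revealing whether the protocol mattered.

**2. Which fact decides whether her plan is sound?**

Each of her peptides lowers the rate by the same proportion in either order. Order therefore does not matter for these candidates, and there is no enhancement to explain. Whether the gains seen with other mimics reflect a more active enzyme or protection during the wait has no bearing on her ranking.

**3. How should she finish the job?**

She should hold enzyme for five minutes with each peptide or vehicle, add substrate, and fit the early linear slope. She then divides each peptide's rate by the matching vehicle rate and averages the replicates. She ranks the six as planned and takes forward the one with the lowest ratio.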